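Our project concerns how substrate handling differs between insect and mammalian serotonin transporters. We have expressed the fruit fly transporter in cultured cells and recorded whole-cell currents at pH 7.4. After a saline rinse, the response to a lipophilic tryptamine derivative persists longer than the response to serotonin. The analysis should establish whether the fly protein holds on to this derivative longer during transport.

We will record at external pH 5.5 throughout, limiting entry of uncharged amine that later escapes and rebinds. Because escape can prolong saline washouts even then, each substrate will be replaced directly with saturating blocker within 100 ms, and we will compare single-exponential rates. The gap may close completely. Only a surviving difference will suggest slower release or a slower conformational change.

This approach has a mixed record across laboratories, so we will first confirm that the fly transporter tolerates the acid and that the blocker acts faster than the decay.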